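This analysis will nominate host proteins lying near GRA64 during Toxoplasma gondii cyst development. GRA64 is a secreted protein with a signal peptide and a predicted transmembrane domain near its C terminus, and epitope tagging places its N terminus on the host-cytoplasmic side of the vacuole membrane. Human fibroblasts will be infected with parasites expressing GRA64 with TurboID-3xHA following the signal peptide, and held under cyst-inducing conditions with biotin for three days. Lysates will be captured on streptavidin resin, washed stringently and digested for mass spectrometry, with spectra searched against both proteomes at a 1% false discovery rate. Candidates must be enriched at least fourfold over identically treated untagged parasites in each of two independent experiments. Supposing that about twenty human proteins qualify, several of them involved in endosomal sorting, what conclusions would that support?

Adding roughly 35 kDa of enzyme could disturb GRA64's insertion, and the orientation of a small epitope tag does not guarantee that of the fusion. However, an enzyme confined to the vacuole should label mainly parasite proteins and leave few human hits. Twenty reproducibly enriched human proteins, including sorting machinery that works on the cytosolic face of membranes, argue that enough enzyme faces the host. Host material taken into the vacuole could contribute, but is a less likely explanation for the whole set.

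Bystander labelling deserves more weight. Untagged parasites control for naturally biotinylated proteins and resin binding, but contain no ligase, so over three days some abundant passing proteins could qualify. For that to explain the list, you would expect it to be dominated by ribosomal, cytoskeletal and glycolytic proteins. A short list with several functionally related sorting proteins fits local enrichment better, although it could reflect the vacuole surface generally.

The result would support your intended conclusion: these are candidate neighbours of GRA64 at some point during the three days of cyst induction, with endosomal sorting machinery as the leading group to pursue. It would not establish direct binding, recruitment by GRA64 or a role specific to cysts, since labelling also accumulates before differentiation is complete. I would confirm fusion localisation with HA and streptavidin staining, then image the best candidates alongside a cyst wall marker. A different host-facing vacuole membrane fusion would be needed only if you want to claim specificity for GRA64.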